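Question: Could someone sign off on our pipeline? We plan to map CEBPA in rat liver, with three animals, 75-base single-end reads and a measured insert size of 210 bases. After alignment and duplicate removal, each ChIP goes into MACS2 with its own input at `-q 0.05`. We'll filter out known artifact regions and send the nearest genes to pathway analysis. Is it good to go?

Best answer: Look at where your definition of background comes from: a separate measurement, with gaps and bumps of its own. A test against such a baseline can mistake a dip in the reference for a rise in the sample.

In MACS2, supplying input replaces the local estimate from the ChIP's own neighborhood. It can yield several times more peaks, probably because patchy input understates the ChIP background. Your pathway analysis would then be fed genes that CEBPA may never bind. The evidence for this is narrow, so treat it as a suspicion about your libraries.

A matched input can add weak peaks as well as remove artifacts, so find out which yours does. Run each sample with and without it, holding `--nomodel --extsize 210 -q 0.05` and your filtering constant. A severalfold increase is a warning. Inspect the added peaks by themselves, since strong shared peaks will flatter any overall score. Do they rise above their flanks, and carry the motif more often than matched random regions? If so, keep the input. If most don't, annotate the no-control list, after discarding sites that also pile up in the input.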